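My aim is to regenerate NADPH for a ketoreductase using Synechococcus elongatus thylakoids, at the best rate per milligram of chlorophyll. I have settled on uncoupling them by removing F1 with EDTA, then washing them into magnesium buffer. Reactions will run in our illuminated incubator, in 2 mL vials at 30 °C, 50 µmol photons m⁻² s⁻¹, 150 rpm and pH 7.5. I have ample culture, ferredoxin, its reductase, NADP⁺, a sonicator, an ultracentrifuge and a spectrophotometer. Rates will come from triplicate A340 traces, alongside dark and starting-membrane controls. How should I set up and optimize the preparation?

Removing F1 should let protons escape through Fo, but that helps only if the gradient is limiting electron flow. At 50 µmol photons m⁻² s⁻¹, with vesicles that sonication may already have made leaky, the gain could be small. Meanwhile, every supernatant I discard could carry away something I need.

Ferredoxin and its reductase will wash out, but I can replace them. Leftover EDTA should be dealt with by the magnesium wash. Plastocyanin and cytochrome c6 worry me more, because they are soluble in the lumen and can escape when sonication opens it, leaving photosystem I poorly supplied. Phycobilisomes also fall apart in dilute buffer, so a blue supernatant would mean losing much of photosystem II's antenna in already weak light. Neither loss removes chlorophyll, so recovery would look good while activity fell. I think some loss is likely, though I cannot tell which will dominate, and my starting membranes may share the damage.

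NADPH could also be reoxidized, since these membranes carry a respiratory chain. A dark control containing only NADP⁺ would miss that, making A340 a net rate. Still, net supply is what I need, and the ketoreductase should eventually compete for the product, so I would address the preparation first.

I will sonicate cold in short bursts, pellet the membranes, and keep the first supernatant as a source of lumenal carriers, concentrating it by ammonium sulfate precipitation and dialysis. After the planned EDTA treatment and magnesium wash, I will compare stripped and starting membranes at equal chlorophyll, with ferredoxin and reductase in excess, while titrating that fraction back against matched dark controls. I will then repeat the best condition for each closer to the lamps, holding 30 °C, to see whether more light compensates for lost antenna. EDTA stays in the protocol only if the stripped membranes give the higher rate.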